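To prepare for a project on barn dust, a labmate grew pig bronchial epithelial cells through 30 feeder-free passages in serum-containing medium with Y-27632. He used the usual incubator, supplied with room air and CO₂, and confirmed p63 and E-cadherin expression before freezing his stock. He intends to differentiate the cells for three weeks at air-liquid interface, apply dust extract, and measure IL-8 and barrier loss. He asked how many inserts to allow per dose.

The oxygen that pig airway cells experience during long expansion largely determines whether they survive later differentiation, even though their markers look the same either way. His stock grew at ambient oxygen, so nearly all his inserts can be expected to shed their cells before any dust is applied. Extra replicates will not help, and neither will moving the inserts to low oxygen.

He should derive a replacement stock under 2% O₂ from isolation onward, using the same medium. At airlift, he should switch to ambient oxygen and leave Y-27632 in the differentiation medium. Evidence for this scheme is still sparse, so untreated inserts from each donor should first be followed for three weeks or more at the working passage. He can subtract the blank's ohms from each reading and multiply by membrane area to check that the barrier holds. Variation among stable inserts can then guide replicate numbers.

All dose groups must also share one oxygen history, because baseline IL-8 can be roughly threefold lower in cultures grown at 2%.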